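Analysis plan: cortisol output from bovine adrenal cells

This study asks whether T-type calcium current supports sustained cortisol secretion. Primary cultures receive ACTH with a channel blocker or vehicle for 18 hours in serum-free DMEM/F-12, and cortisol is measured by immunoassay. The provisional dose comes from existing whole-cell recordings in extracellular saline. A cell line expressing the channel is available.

A quick comparison with vehicle could declare the current unnecessary when it was barely inhibited. Even serum-free medium can weaken a blocker within minutes. Because evidence on the size and generality of this loss is sparse, we will measure it directly.

Concentrations spanning one to fifty times the provisional dose will be tested under voltage clamp in three forms: fresh in saline, incubated in assay medium for 15 minutes, and recovered from cultures at 18 hours. Matched drug-free solutions will serve as controls. Percentage inhibition will be 100 × (1 − current with blocker / control current).

The secretion series will extend to a dose that retains strong inhibition at 18 hours, with no increase if the provisional dose qualifies. The primary analysis will relate cortisol per cell to inhibition measured in medium.

Specificity checks will comprise a second blocker, another secreted product, and top-dose treatment of cells expressing related channels but lacking the target.

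Unchanged cortisol will be classified as inconclusive, regardless of precision, unless strong inhibition was confirmed in the recovered medium.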